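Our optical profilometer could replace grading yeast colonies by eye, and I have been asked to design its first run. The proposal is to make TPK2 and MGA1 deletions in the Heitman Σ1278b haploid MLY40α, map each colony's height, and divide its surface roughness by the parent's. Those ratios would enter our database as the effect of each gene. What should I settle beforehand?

Ratios taken straight from that run would file double mutants under single-gene names. MLY40α has a stop codon interrupting RIM15, and in this lineage's haploids, losing RIM15 makes the scant visible smoothing from either deletion more pronounced. I can't predict the size in roughness units, but dividing by the parent does not cancel an interaction, however precise the instrument.

I will make both deletions in MLY41a, whose RIM15 is whole, and normalize to MLY41a on the same plate, keeping every scanned strain haploid and MATa.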